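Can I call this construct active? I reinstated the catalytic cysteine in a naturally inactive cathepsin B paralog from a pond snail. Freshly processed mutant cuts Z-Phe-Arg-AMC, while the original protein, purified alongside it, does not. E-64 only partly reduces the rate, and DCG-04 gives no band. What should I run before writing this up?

Such results can arise because replacing the nucleophile restores catalysis while other substitutions still impair ligand binding. Rapid self-digestion may also prevent labeling, although neither explanation is established. Requiring normal inhibition could therefore reject a real enzyme.

Activate fresh mutant and parent briefly with pepsin beads, choosing the peak from an early time course. Add 10 µM pepstatin A, spin, and assay straight away. Call it active if rates reproducibly track processing and concentration while parent and pepsin-only controls stay at baseline. Verify that processed parent survives on a gel, and confirm protein cleavage in pepstatin.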